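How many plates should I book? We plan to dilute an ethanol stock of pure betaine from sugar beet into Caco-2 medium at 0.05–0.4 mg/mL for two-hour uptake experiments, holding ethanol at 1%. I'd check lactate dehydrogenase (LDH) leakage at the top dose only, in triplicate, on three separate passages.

**Best answer:** You are letting one high dose speak for lower ones, which can fail when greasy material clumps and perhaps becomes less available. Some hydrophobic antibacterial peptides, for unknown reasons, clear bacteria around an agar well at low doses but not at high ones. Ethanolic plant extracts can likewise look harmless at precipitating doses while making cells leak at a quarter of the concentration.

That concern needs something poorly soluble or self-associating, however, and you have pure betaine. It has no greasy tail and dissolves in water at hundreds of milligrams per millilitre, so more added means more exposure.

Book three plates, one per passage. Give each triplicate wells of 0.4 mg/mL betaine, vehicle and full lysis, and sample at two hours. If release stays below 10% of the span from vehicle to lysis, use the whole range.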